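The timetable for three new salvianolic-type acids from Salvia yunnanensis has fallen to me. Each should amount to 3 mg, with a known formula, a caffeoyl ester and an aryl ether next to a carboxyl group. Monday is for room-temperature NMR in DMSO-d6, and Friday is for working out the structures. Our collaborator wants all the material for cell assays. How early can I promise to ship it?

Shipping before Friday assumes that one sitting will register every atom. But a tidy spectrum needn't be a full one, because nuclei that switch surroundings at just the wrong speed can blur away individually.

This is a possible explanation for the aromatic and oxymethine signals that such acids can lose in DMSO-d6. On Friday I could be drawing over-substituted rings, lacking the very protons that locate the ether, with nothing left to remeasure.

The counting therefore moves to Monday, and I'll take each C–H total as a minimum until it balances the formula together with the exchangeable protons. Any tube that falls short gets a few microlitres of D2O and a recount that day. I'll reserve Tuesday and Wednesday for HSQC and HMBC at roughly 328 K in case signals are still absent. I'll promise each sample only once its atoms are all found and its rings then assigned.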